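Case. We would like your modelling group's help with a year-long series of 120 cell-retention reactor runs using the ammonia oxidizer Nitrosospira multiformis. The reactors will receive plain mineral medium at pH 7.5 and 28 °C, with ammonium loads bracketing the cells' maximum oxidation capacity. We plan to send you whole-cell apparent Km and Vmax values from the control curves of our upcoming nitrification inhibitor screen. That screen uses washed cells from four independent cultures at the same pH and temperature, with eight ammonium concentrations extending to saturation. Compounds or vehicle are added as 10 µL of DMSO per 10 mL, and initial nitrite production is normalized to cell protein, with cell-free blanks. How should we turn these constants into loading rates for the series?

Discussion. The conversion itself is simple, so let's see whether these constants describe the cells your reactors will contain. Temperature and pH match, which means the fraction of ammonium present as free ammonia should match too. Eight concentrations reaching saturation should define the curve, four cultures give biological replication, and the blanks cover abiotic nitrite. Protein normalization transfers provided reactor biomass is expressed the same way. Cells may adapt over a long run, but that is something the series will reveal, and it does not invalidate a starting estimate.

What remains different is that every control curve contains DMSO, and the reactors contain none. Ten microlitres in 10 mL sounds negligible at 0.1%, but it is about 14 mM. At this pH only about 2% of the ammonium is free ammonia, so near half saturation the solvent probably outnumbers the true substrate by hundreds to one or more. I know ammonia monooxygenase to be a promiscuous enzyme that interacts with many small organic molecules, including sulfur compounds. I don't know how strongly DMSO affects this strain, and results on whether this dose alters ammonia oxidation kinetics differ between labs, but even weak inhibition could matter at that excess.

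Would the screen expose it? No, because compounds are compared with vehicle, and a partly inhibited control can still give a beautiful saturation curve. Competition would inflate Km, while other kinds of inhibition could depress Vmax. In the latter case, loads intended to straddle capacity might all fall below it, and you could spend much of the year missing the transition.

So I would run a parallel curve with water replacing DMSO on each of the four washed suspensions, and use those solvent-free constants. If the pairs agree, you have lost only a little bench time.

We would then calculate volumetric capacity as Vmax multiplied by retained protein per litre, and set loads at perhaps 0.5, 0.8, 1.0, 1.2 and 1.5 times that value. Load means feed concentration times dilution rate, with Km predicting residual ammonium below capacity. Send us the curves without DMSO, and we will build the loading schedule from those.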